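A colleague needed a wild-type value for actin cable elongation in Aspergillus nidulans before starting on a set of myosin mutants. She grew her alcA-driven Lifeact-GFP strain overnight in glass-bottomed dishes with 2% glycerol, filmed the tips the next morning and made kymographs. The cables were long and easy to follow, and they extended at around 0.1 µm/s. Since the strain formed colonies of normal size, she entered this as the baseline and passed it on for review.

This baseline should be remeasured. On glycerol, alcA makes enough Lifeact to stabilize cables and slow elongation about sixfold without reducing colony size. Her long, sluggish cables fit that pattern.

She should regrow the strain overnight at 28°C in minimal medium containing 2% threonine and 0.01% glucose, then film in the same medium. The trace of repressor holds induced expression below the glycerol level, leaving visible cables that should extend at roughly 0.4–0.6 µm/s. Evidence for complete recovery is thin, so a separate GFP-tropomyosin strain, grown on glycerol, is a worthwhile check.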